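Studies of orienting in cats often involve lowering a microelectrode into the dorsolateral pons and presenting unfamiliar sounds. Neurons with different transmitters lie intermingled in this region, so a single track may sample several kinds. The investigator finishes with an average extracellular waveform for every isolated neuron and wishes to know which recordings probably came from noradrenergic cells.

The useful feature is a disproportionately delayed trough. Absolute durations overlap between cell classes, and noradrenergic spikes are often unnotched.

With the main peak displayed upward, let D2 run from onset to the baseline crossing after the peak, and D3 from onset to the ensuing trough. Ordinary spikes give D3/D2 near 1.5 however slow they are. Values exceeding about 1.7 identify candidates, whose identity still needs anatomical support.

This threshold is a tentative one from rats. For cats, reset it at the gap in the measured ratios, provided that a gap appears.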